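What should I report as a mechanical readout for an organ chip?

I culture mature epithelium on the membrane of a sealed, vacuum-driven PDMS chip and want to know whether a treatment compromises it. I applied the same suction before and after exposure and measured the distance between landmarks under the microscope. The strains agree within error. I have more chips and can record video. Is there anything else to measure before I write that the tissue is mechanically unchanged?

Best answer: Writing "unchanged" now could pass a ruined epithelium as healthy. PDMS so dominates static stretch that you might get that strain with no cells at all.

Recovery speed can be much more sensitive. In a simple interpretation, τ ≈ (η_device + η_tissue)/(k_device + k_tissue), so tissue with negligible stiffness k can still matter through its damping η. Losing a mature layer may cut the time constant by about a third.

Make sure strain scales linearly with suction. Then let the chip settle at around 10% stretch, release sharply and capture five seconds or more at a minimum of ten frames per second. Fit the gradual part with ε(t) = ε_rest + A·exp(−t/τ_c) to obtain the retardation time τ_c. Do this before and after exposure, alongside untreated chips.

Crucially, finish with about an hour in trypsin, verify that the cells are gone and measure again through the same plumbing. Damage should bring τ_c toward this reference.

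Labs disagree on how well this works, so test the separation against your replicate scatter and compare with junction imaging. Immature tissue or sluggish venting can hide it.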